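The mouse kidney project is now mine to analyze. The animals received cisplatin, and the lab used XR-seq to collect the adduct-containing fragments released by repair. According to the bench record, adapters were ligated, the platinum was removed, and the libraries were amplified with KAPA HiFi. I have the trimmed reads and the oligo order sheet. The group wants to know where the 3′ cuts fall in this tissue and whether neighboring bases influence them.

Ordinarily I would call each read's last base the cut and stack up the flanks, but that assumes everything trimmed off was ligated adapter. This polymerase can also copy an unligated fragment when the primer settles on insert bases that look like the adapter's beginning. Those bases get clipped, the end shifts at least three or so nucleotides toward the adduct, and I would rediscover them downstream as a kidney motif.

I'll start by aligning with mismatches tolerated and choosing a length window. The score based on dipyrimidines is meant for UV damage, so here I'll work from the length distribution.

Next comes the real test. I'll look up our 3′ adapter's first three bases and pull the three reference bases after each read, reverse complementing from the low-coordinate side for minus-strand alignments. For each length I want the observed match rate over the expected rate, where expected is the three background base frequencies multiplied. Chance should be around 1–2%. I don't know how large an excess to expect in mouse tissue, so I have to measure it.

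If the ratio is elevated and peaks in the shorter reads, all matching reads go, including long ones. Simply raising my minimum length would fail because shortened fragments share lengths with intact ones. Padding them out would be guessing at ends I never saw. If there is no excess, they stay.

After filtering, I'll examine two-base matches without deleting them, since that would throw away too much good data. I'll also strike sites with the three-base match from my background, or the real cuts I removed will masquerade as a disfavored context.

I can't confirm any of this through cytosine deamination, which marks cyclobutane dimers but not cisplatin adducts. Mispriming will remain an inference, and I'll question any strong remaining motif, particularly one that echoes the adapter.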